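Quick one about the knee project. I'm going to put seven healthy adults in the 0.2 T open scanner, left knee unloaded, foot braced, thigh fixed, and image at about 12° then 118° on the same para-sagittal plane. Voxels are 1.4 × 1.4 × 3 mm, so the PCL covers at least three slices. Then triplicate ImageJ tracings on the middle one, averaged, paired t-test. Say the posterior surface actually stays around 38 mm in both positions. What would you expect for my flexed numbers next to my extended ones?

A single-slice tracing follows the ligament's outline within that plane, so I'd ask whether flexion could swing the PCL far enough sideways to distort it. A 10° tilt shortens a 38 mm projection by only about 0.6 mm, less than half a pixel. With the thigh fixed, the foot braced and the ligament spanning at least three slices, the middle one should stay within it.

I'd expect your flexed and extended numbers both to sit near 38 mm, with individual differences of roughly a millimetre or two either way and most likely a nonsignificant paired t-test. The PCL will look bowed at 12° and straighter at 118°, but its traced length should match.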